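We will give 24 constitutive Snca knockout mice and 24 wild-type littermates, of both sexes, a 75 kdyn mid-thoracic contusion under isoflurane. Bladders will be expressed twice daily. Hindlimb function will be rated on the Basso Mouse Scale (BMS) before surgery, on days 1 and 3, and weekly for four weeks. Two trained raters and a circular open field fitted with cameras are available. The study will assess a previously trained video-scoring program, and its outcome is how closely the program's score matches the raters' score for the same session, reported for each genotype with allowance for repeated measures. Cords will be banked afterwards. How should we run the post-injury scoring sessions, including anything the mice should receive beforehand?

These mice will have had a laminectomy and a substantial contusion, so the day 1 and day 3 sessions fall when surgical pain is expected. Isoflurane provides no lasting relief. The question is whether giving analgesia before scoring would damage the measurement.

The outcome is agreement between the program and the raters on the same session. If a drug changes stepping or recovery, both observe that changed performance. Effects that might complicate a study of neuroprotection therefore give no reason to withhold treatment here. A different drug response in Snca knockouts would likewise be seen by both scorers, and banking cords only requires that treatment be recorded.

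Buprenorphine can cause circling and a raised tail, which might confuse tracking. However, early scores should depend mostly on ankle movement, and dosing will end before the later sessions where coordination and tail position matter. Untreated pain could itself leave a mouse huddled with little to score. A full bladder can alter posture and provoke spasms, but the existing expression schedule can be timed to deal with that.

Fatigue is unlikely in one brief session. The more direct threat is a loss of independence, since raters who see the program's output could drift towards it and inflate agreement. They could also block the cameras, which fixed observation positions should prevent.

We will give both genotypes the same veterinarian-approved analgesia, with extended-release buprenorphine at surgery covering about 72 hours and daily meloxicam through day 3, plus fluids and rescue doses as needed. No dose will be delayed for scoring. Bladders will be expressed about 30 minutes beforehand, and each mouse, already familiar with the field, will be filmed for four minutes at a consistent time of day while both raters observe and agree a BMS score. The two precautions are to blind the raters to genotype and program output, and to confirm before surgery that the cameras have an unobstructed view. I am confident that this provides pain relief without compromising the comparison.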